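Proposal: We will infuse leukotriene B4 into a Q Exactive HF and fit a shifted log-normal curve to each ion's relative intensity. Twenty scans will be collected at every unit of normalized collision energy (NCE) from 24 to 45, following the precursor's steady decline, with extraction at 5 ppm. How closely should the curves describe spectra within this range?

Review: The fit treats each instrument setting as a different physical condition. That assumption fails wherever a control keeps counting after its effect has stopped changing, because the model must then bend through duplicates. Lipid mediators on this instrument often give such duplicates below about NCE 18, possibly because the applied energy has a floor.

For that to distort a fit, however, some points must lie in the flat region. This series begins at 24, the precursor is declining throughout, and no prediction is sought at lower settings.

The design can proceed as written. Express each ion as a fraction of its scan's summed intensity, fit it separately, and inspect the residuals as usual. Expect them generally to fall below 0.1 in relative intensity, and often below about 0.03.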